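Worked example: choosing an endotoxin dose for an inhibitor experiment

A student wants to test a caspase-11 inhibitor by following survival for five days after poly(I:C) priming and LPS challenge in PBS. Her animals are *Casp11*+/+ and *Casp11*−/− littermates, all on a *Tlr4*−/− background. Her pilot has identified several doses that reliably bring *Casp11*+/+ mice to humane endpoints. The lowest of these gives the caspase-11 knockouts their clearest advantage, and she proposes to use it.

The usual choice is the lowest lethal dose that favors caspase-11 knockouts, and its weakness is that death may still require TLR4 despite priming. In mice carrying that receptor, a TLR4 blocker can then pass for a caspase-11 inhibitor. Here, however, every animal lacks TLR4, and the controls succumb anyway. The compound has no such receptor to block, so the student's choice stands. She should randomize *Casp11*+/+ mice to inhibitor or vehicle at her proposed dose, size groups from the pilot, and apply a log-rank test, using concurrent knockout littermates as the benchmark for full inhibition.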